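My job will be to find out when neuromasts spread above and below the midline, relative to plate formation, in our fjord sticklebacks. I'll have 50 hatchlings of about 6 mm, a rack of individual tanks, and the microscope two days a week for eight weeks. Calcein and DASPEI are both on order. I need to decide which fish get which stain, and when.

My instinct is to give everything to everyone, every week. But then each animal's later images would depend on a label behaving normally after several earlier doses. Where a label doesn't, technical dropout gets written into the timeline as biology, and a beautiful first session gives no warning.

I have to ask that of each dye separately. Calcein is fine weekly for about two months. DASPEI is reported to label stickleback neuromasts unreliably when repeated, so I could date the new ones too late. I might not even notice, because each plate's original neuromast is expected to fade from view anyway. No cause is known, and other labs' results are mixed, so I want my own check.

Eight fish will get weekly calcein only, 0.2% for 10 minutes, for plate histories. Another 32 will be used four a week: calcein on the first microscope day, 0.025% DASPEI for 15 minutes on the following day, then imaging and retirement. I'll arrange those by plate count, since size at plate onset varies. The last ten can have both dyes weekly for all eight weeks, purely for comparison with once-stained siblings at matching stages. Unless those counts agree, my neuromast timeline will use only fish meeting DASPEI for the first time.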